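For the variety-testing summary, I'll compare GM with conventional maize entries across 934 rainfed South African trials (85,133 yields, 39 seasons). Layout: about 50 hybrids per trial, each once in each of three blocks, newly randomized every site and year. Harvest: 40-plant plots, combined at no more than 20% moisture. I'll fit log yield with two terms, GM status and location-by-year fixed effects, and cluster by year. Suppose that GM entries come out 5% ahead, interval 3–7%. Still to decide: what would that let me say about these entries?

The number begins with the seed that companies submit. Each GM entry carries both its transgenes and a particular genetic background, and breeders may put traits into their newer or better hybrids. At a rough breeding gain of 1% a year, a few years' difference in release date could supply much of a 5% lead. That limits any claim about the transgenes, but it remains a real advantage of the entries themselves.

In the field, fresh randomization prevents either type from consistently receiving better ground. Grain lost to borers, lodging or dropped ears never reaches the scale, but those losses properly count against harvestable yield. Water does reach the scale, and a 20% ceiling does not make moisture equal. To create the whole lead, however, GM grain would have to average about four percentage points wetter, such as 19% against 15%, with no correction applied. Variety yields are normally reported at standard moisture, and so large a consistent gap across many hybrids is unlikely.

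In the regression, the location-by-year effects remove the yield level shared within each environment, so later GM harvests are not simply being compared with conventional harvests from decades earlier. The GM coefficient comes from site-years containing both types, and clustering allows for shared seasonal conditions.

The result would support saying that GM entries yielded about 5% more than conventional entries grown at the same locations in the same seasons, with an interval of 3–7%, on a geometric-mean basis. The summary should state how many trials and seasons contained both types. This is an average for the hybrids entered in these rainfed trials, and it does not isolate the effect of genetic modification or promise the same gain for every hybrid or farm.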